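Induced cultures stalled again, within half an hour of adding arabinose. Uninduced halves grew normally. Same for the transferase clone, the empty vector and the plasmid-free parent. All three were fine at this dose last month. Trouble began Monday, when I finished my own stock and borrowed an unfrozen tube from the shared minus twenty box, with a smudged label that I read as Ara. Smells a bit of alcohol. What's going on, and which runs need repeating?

You've probably borrowed an antibiotic in ethanol, most likely chloramphenicol, since a smudged Cam could pass for Ara. Aqueous arabinose would freeze at minus twenty and wouldn't smell of alcohol, and the stalled parent rules out your construct. A yellow solution would suggest tetracycline instead.

Set the tube aside and tell the others who use the box. Make fresh, filter-sterilised 20% L-arabinose, then split a parent culture between fresh stock, the borrowed tube and no addition. If only the borrowed tube stalls growth, you have your answer within an hour or so.

Repeat every run that received it since Monday, with matching uninduced controls, starting from unexposed cells. Those runs say nothing about transferase toxicity, but results obtained with your own stock still stand.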